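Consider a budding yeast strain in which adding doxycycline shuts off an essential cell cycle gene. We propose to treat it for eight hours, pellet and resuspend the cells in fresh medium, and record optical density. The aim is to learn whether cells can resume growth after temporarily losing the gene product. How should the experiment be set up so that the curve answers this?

Growth after washing requires both that repression ends and that some cells remain able to divide. A flat curve does not say which requirement failed.

Let the starting concentration be C, and let each of n washes leave a fraction f of the old medium. The residue is C × fⁿ, plus anything the cells retain. At fixed washing, we can reduce it by lowering C, down to the smallest value that gives full arrest.

That value can be tiny. A bloodstream trypanosome VSG RNAi line needs just 0.3 ng/ml doxycycline, and regrows after a 12-hour pulse and wash, presumably because the residue cannot sustain induction. The arithmetic supplies neither the yeast's threshold nor any assurance of improved recovery, so we must measure.

Test zero and threefold steps from 0.03 ng/ml up to the usual yeast dose. Wash half of each culture at eight hours, then follow density and target mRNA for three days or more. Adopt the lowest dose that keeps the unwashed half arrested, and require restored mRNA before calling any arrest irreversible.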